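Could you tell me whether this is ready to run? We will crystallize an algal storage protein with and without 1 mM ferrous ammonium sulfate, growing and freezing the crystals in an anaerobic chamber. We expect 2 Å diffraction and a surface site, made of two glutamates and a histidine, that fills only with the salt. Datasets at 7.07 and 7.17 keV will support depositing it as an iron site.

Most people would ask about air oxidizing the iron, but your anaerobic handling covers that.

My concern is that only the expected answer gets tested. Where several species can occupy one position, finding one of them does not eliminate the others. Zinc arrives unbidden in buffers and protein preparations, and can dominate sites that appear on adding manganese, probably because it holds the ligands more firmly. Ferrous iron also generally binds such groups less tightly than zinc, so I would suspect the same risk, without assuming it. You might deposit a shared site as pure iron.

The plan needs an addition, since neither dependence on the iron salt nor an iron jump rules out zinc. Take emission spectra near 12 keV from both sets of crystals. On the crystal used for iron, keep the dose low and also collect at 9.60 and 9.70 keV, and on both sides of any other detected metal's edge. Compare sulfur-normalized peaks using the same phases and resolution. Deposit iron alone if good data show that only iron jumps, a mixture if zinc jumps too, and a provisional assignment if the data cannot decide.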